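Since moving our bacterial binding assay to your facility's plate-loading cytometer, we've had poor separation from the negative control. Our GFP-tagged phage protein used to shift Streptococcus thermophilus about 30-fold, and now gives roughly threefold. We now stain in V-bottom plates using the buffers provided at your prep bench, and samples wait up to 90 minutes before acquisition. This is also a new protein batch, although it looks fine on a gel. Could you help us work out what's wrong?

My first suspect is the buffer. Many phage binding proteins need calcium or are sensitive to salt, and cytometry buffers are often PBS with EDTA. Check the recipe, then try your original buffer for staining, washing and resuspension.

These are the causes I'd consider, in order:

1. The buffer is weakening binding. If your protein needs divalent cations, try 20 mM HEPES at pH 7.2 with 50 to 100 mM NaCl and 5 mM calcium chloride. Avoid phosphate, which precipitates calcium.
2. The protein is dissociating during the wait. Stain in smaller batches and keep them cold, or leave the protein in if background allows.
3. The new batch is less active. A denaturing gel won't reveal misfolding or immature GFP. Spin out aggregates, compare fluorescence per milligram with any old stock, and titrate.
4. Plate washes are leaving free protein behind. Use two or three 200 µL washes, spinning at about 3,000 g for five minutes if your plates and rotor allow.
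5. The settings don't suit bacteria. Use logarithmic scatter, set a side scatter threshold against filtered buffer, and confirm your gate with a red DNA stain.

Look at your existing histograms first. A negative control well above unstained cells suggests background, while positives fading with acquisition order suggest dissociation.

Then stain one culture in tubes, comparing old and facility buffers with both protein batches, if available. Include unstained cells and your usual negative, and read immediately and at 90 minutes. Duplicate the original buffer condition in a plate to test the washing. If everything looks poor, run the same tubes on your previous cytometer or check them under a microscope. Bright cells implicate the new instrument's settings, while dim cells call for fresh protein and a fresh culture from stock.

Until it's resolved, you can stain in tubes and transfer to the plate just before loading.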